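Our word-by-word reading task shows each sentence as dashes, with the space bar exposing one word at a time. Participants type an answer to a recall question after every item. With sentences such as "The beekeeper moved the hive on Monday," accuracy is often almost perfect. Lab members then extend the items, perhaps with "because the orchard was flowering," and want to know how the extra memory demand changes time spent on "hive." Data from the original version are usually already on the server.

Unchanged words can be read in roughly 25% less time when their sentence is extended, even as recall worsens. This includes words before the addition.

1. Randomly assign new participants to short or long items, because archived groups may differ in other ways. Where possible, also vary length within readers, although the effect is not established for mixed lists.
2. Match total length for every other comparison. Otherwise, any region can show a speedup unrelated to your manipulation.
3. Fix trial counts, fillers and question proportions, since readers adapt to practice and probing.
4. On shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), with supported random slopes. Standardize trial and code short as −0.5 and long as +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1).
5. Refit without formerly final words, such as "Monday," or words directly after insertions, to exclude local effects.
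6. Fit a logistic mixed model to recall across trials. Acceleration with improving answers suggests learning, whereas worsening answers suggest disengagement.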